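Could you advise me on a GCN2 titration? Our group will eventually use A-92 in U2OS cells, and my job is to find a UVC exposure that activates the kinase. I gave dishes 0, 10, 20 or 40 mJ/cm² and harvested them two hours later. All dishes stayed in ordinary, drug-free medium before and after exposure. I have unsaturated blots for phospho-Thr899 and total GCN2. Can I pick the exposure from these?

Thr899 autophosphorylation reports GCN2 activation, but it can persist under A-92 even when eIF2α phosphorylation is blocked. That matters when choosing an inhibitor dose. Your dishes contained no drug, so the usual reading applies.

Divide phospho-Thr899 by total GCN2, normalize to the unexposed dish, and take the lowest exposure that gives a clear, reproducible increase. Those blots are the right ones for your question.

Reports of the mismatch under A-92 are mixed, so check for it with a phospho-eIF2α blot when the inhibitor work begins.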